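When does "no change" mean "no role"? Yeast mothers unable to divide their mitochondria still keep protein aggregates out of buds. Division does contribute, but without it, fusion produces nets that hold the aggregates back instead.

Likewise, Arabidopsis mutants with poor transport between cells can still show bleaching around veins that export a silencing RNA. The RNA probably gets there through sap and other, less affected channels. Both readouts hide a substitute mechanism.

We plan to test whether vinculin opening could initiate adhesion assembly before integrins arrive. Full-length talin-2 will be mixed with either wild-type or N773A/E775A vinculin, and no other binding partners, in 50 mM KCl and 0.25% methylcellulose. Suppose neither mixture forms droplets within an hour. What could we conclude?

Removing one safeguard proves little while another maintains the same state. The mutated contact matches division or transport, and vinculin's second head–tail contact matches the nets or sap. Because vinculin stays closed, we would wrongly reject opening as a trigger. Without another activator, talin-2 condensation requires both contacts disrupted.

1. Add K944Q/R945Q/K1061Q to N773A/E775A in full-length vinculin. Do not substitute the talin-binding domain, which fails.
2. Compare this with wild type and each partial mutant, using 1 to 6 µM of each protein.
3. Image at one hour, expecting droplets essentially only when both contacts are disrupted.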